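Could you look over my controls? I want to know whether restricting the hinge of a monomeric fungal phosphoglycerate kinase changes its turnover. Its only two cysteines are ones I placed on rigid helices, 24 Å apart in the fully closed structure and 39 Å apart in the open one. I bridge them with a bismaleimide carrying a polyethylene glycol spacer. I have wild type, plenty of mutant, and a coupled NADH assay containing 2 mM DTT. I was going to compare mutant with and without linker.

Your comparison is the right one. An untreated mutant becomes a doubtful baseline when its cysteines come within about 4 Å, because they can form a disulfide that mimics the linker and may withstand routine DTT. Yours are 24 Å apart even with the hinge closed, far beyond the reach of a disulfide. Ordinary reducing conditions will do, and I would proceed as follows.

1. Reduce one batch of mutant with fresh DTT, then desalt it. Maleimides need free protein thiols, and leftover DTT would consume the reagent.

2. Split the batch immediately. Add linker to one half and the same volume of solvent to the other. Keep the protein dilute to favor bridging within a molecule.

3. Quench both halves with DTT, and exchange them into your normal assay buffer with 2 mM DTT.

4. Check that the treated protein is monomeric by size exclusion, and use mass spectrometry with peptide mapping to assess how much is bridged. Substantial unbridged material would dilute any effect, so improve the reaction or purify the product if necessary.

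5. Measure initial rates for both halves and wild type at matched protein and substrate concentrations. Confirm that doubling the kinase doubles the rate, so that you know the coupling system is keeping up.

6. Divide the crosslinked specific activity by that of the solvent-treated mutant, and repeat with independent preparations to estimate the uncertainty.

Report that ratio as the effect of installing the bridge. The comparison between untreated mutant and wild type tells you separately what the substitutions did.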